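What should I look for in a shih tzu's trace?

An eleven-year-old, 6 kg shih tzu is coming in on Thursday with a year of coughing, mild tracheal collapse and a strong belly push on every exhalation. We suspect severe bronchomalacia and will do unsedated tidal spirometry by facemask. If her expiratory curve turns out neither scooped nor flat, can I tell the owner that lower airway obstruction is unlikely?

Best answer: Checking for scooping or flattening is customary, but severely bronchomalacic dogs like this show neither. They empty fast, then spend roughly three quarters of expiration barely moving air, which the loop hardly displays.

Measure the share of expiration from flow falling below 25% of peak to the end. Then take 100 × expiratory volume-time area ÷ (tidal volume × expiratory time). A share above 0.14 or an area of 31% or less is a workable, though unvalidated, flag. On Thursday, report both numbers and offer bronchoscopy to settle the diagnosis, even with an unscooped loop.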